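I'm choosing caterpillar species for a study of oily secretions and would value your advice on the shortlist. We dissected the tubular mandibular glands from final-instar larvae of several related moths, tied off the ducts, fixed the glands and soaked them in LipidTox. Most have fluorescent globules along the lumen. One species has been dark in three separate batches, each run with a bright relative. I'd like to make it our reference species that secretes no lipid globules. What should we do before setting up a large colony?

A dark lumen in a closed gland can mean either that there are no lipid globules or that the dye never got in, and access can differ between close relatives. Your three batches cannot separate these explanations, because each had the same wall. The bright relative shows only that the stain and microscope work. Treat your candidate as unknown and postpone the colony.

Begin with living glands under bright-field and differential interference contrast (DIC). Note whether the lumen holds anything like the relative's globules. A densely packed lumen would point toward dye exclusion, though spheres need not be lipid.

Next comes the experiment on which the choice depends, which is to cut the wall and stain again. Fix new glands in 4% paraformaldehyde for 20 minutes, make a small cut into the lumen, and incubate for an hour in LipidTox, starting at 1:50 in PBS. Cut the relative's glands in the same session to make sure globules withstand the procedure. Use transmitted light to establish that secretion is still inside, and collect images close to the cut. Do not permeabilize with detergent or solvent instead, as you could wash out the lipid.

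Then stain another set of cut glands from both species for an hour in LysoTracker Deep Red at 1:100. This chemically different dye can reveal structures that the first one misses. It does not prove they are lipid, and its negative is useful only if the relative's globules label.

Adopt the candidate only if its exposed secretion is negative with both dyes and DIC finds no matching structures. Even then, it might contain polar or finely dispersed lipid. If cutting reveals LipidTox-positive globules, it has the trait. If the evidence conflicts, it remains unknown and is unsuitable as a reference. Write up the closed-gland, cut-gland, DIC and second-dye observations together.

Dye exclusion has been examined only a little, in flies, so I cannot give you odds for moths. Comparing your closed and cut glands will show whether it applies.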